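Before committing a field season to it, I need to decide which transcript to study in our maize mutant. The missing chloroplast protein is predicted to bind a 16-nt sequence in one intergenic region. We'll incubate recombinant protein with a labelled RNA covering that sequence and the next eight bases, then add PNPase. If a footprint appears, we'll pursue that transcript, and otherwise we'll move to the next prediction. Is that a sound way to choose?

That rule could send you away from the right transcript. With some protein and RNA pairs, PNPase consumes a short site with a 3′ tail although the protein binds it. Labs do not all get the same result, so find out how your protein behaves.

Add a matching RNA that stops 0–1 nt after the predicted site, and digest the two in parallel. For the shorter RNA, look for survival of the full-length band. Read both on a 20% denaturing gel against protein without PNPase. Controls with equal-mass BSA or a nonbinding RNA should be digested, and if they aren't, adjust the conditions before interpreting anything.

Survival of the trimmed RNA alone supports the prediction, and you should use that RNA from then on. Survival of the tailed RNA, or a protein-dependent fragment from it, also supports the prediction. If both are lost, run a gel shift, and follow a positive shift with a longer site or less enzyme. Take this transcript into the field season if either protection or the shift shows specific binding.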